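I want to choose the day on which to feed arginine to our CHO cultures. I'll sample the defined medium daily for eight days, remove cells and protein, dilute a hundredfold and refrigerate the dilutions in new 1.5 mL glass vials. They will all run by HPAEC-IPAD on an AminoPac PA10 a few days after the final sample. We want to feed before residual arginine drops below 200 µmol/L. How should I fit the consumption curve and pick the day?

Change the vials before you fit anything. Your threshold is only 2 µmol/L after dilution, and unwashed glass adds a peak that is integrated as arginine. It amounts to roughly 0.6 µmol/L when fresh and 2.4 after a refrigerated week. Multiplied by a hundred, that is about 60 to 240 µmol/L, so exhausted medium could appear to be above your threshold. Each sample also waits a different time, which distorts the slope and means one blank cannot correct them all.

1. Put dilutions, standards and blanks in polypropylene. Its water blank shows only a small negative signal that holds steady over a refrigerated week.

2. Inject pure water from polypropylene and your glass, fresh and after your longest hold, beside a 2 µmol/L standard. The figures above belong to one supplier's glass on this column, and yours could be better or worse. If it shows no peak at arginine's position, you may keep it.

3. If the glass peak matters at that level and glass is unavoidable, soak it in detergent for 12 hours, rinse thoroughly with pure water and dry at 80 °C. Repeat both blanks, because washing is only known to clear the fresh one.

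4. Run arginine-free medium at the same dilution, if you can get it. Changing vials does nothing about an overlapping peak from the medium itself.

5. Multiply the results by the dilution factor and plot them against culture time. For each interval, divide the fall in concentration by the elapsed time and the mean viable cell density to get consumption per cell.

6. Interpolate between the samples on either side of 200 µmol/L to find the crossing time for each culture.

Schedule the feed for the last sampling day before the earliest crossing, using only readings from polypropylene or from glass that passed both blanks.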